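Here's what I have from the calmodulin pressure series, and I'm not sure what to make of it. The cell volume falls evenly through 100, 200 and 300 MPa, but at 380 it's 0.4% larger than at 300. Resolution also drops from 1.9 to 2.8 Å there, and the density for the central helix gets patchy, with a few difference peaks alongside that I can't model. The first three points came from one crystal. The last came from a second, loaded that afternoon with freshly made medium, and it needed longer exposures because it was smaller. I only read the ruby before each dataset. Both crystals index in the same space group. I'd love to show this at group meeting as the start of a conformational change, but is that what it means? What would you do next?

I wouldn't call it a conformational change yet. At 380 MPa you also changed the crystal, medium and exposure, and any of those could contribute. A real transition can expand the cell, but the increase could also reflect a different starting cell, a lower pressure than you thought, or solvent uptake.

These are the explanations I'd check, in order:

- The second crystal or fresh medium was different. A 0.4% volume difference is ordinary between crystals, although your discrepancy is larger once you include the expected shrinkage. Compare the pH and refractive index of both media, and use one batch from now on.
- The pressure fell after the ruby reading. See what pressure that volume corresponds to on your first crystal's curve, and reread the ruby if the cell is still closed. In future, wait for a stable reading and check again afterwards. A leak alone wouldn't explain the poorer resolution.
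- The longer exposures caused radiation damage, which can expand the cell and weaken density. Process the early and late frames separately. If the volume and B factors climb, discard the late ones and lower the dose next time.

The smaller crystal may also simply diffract less well, and calmodulin's flexible central helix is a likely place for density to fade. Cut the 300 MPa data to 2.8 Å, match the completeness and refine both identically. If that helix also turns patchy, there is little left to explain. Leave the difference peaks unmodeled for now.

The deciding experiment is to take one good crystal through 300, 340 and 380 MPa and back to 300, using low doses and a few ambient frames first. A change that appears at 380, reverses on return and repeats in another crystal would be persuasive. If one crystal can't take that dose, collect just 300 and 380 on each of two, in opposite orders. If the expansion and resolution loss both repeat, mixed conformations may be disordering the lattice. Holding a fresh crystal overnight around 250 MPa before climbing might then give a cleaner transition and a better map.

For group meeting, show the smooth compression to 300 MPa as your result, with 380 in a different symbol, labeled as a second crystal awaiting a repeat.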